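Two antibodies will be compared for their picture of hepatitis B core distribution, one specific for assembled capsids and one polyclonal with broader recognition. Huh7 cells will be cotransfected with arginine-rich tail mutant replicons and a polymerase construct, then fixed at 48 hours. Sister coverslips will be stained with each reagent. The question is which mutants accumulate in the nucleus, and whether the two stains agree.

Polymerase plasmid will initially be held under 20% of replicon mass, and every construct will have a companion transfection with empty vector substituted for it. Oversupplying polymerase reportedly diminishes nuclear core in Huh7 cells. At a dose chosen for peak replication, both stains could therefore agree and still understate a nuclear phenotype.

Each antibody will have its own wild-type baseline, obtained at the same plasmid doses and at 48 hours. We will not presume that baseline to be cytoplasmic, because unmutated core can show considerable nuclear staining, most notably at early times or low expression. Immunoblots must show similar core amounts before constructs are compared.

As the 20% guide has not been validated for mild phenotypes, a preliminary run will test wild type and an established nuclear mutant with and without helper. A blinded reader will calculate the mainly nuclear fraction of positive cells separately for each stain. A decline for either construct will trigger a dose reduction.

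Antibodies will then be compared within each transfection. Where a mutant is nuclear only in its companion transfection, we will report it as nuclear without added polymerase and withhold a cytoplasmic call.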